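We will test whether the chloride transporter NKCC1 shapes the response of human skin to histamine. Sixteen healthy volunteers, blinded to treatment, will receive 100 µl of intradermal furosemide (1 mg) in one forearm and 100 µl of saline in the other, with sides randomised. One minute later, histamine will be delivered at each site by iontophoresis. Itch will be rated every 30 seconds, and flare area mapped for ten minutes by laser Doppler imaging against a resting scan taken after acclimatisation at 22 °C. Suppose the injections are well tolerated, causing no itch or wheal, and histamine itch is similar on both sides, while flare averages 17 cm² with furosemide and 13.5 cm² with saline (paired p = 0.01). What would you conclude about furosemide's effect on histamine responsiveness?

The flare is 3.5 cm² larger with furosemide, while itch is similar. Randomised sides and paired measurements deal with arm and subject differences, acclimatisation limits thermal drift, and chance is an unattractive explanation at p = 0.01. Unchanged itch does not contradict the flare result, because ratings are noisy and sensation can diverge from blood flow.

Flare area counts the skin whose perfusion exceeds a threshold set from the resting scan. That measures the histamine response when histamine is the only thing raising perfusion. Here an injection comes between rest and histamine, with only a minute's gap, so any response to the injection develops during the recording and is counted too.

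Saline matches the needle trauma and volume, so those should cancel. However, 1 mg in 100 µl is about 30 mM furosemide, usually in an alkaline solution. Furosemide can relax vascular smooth muscle, where NKCC1 helps maintain tone, and the formulation could also provoke an axon reflex. The absence of itch and wheal argues against substantial mast cell activation, but blood flow can rise without either. Results differ between laboratories on whether intradermal furosemide itself causes such a flare.

Could such an effect reach the flare's edge? The areas correspond to radii of roughly 2.3 and 2.1 cm. Diffusion alone would not carry drug that far from a small bleb in ten minutes, which weakens a purely local explanation. An axon reflex could reach that distance, though, as might lymphatic spread, and a small added flow need only move the threshold contour by two or three millimetres. The same result could therefore arise with histamine sensitivity unchanged.

I would conclude that furosemide injection followed by histamine produces a larger area of raised perfusion, without yet attributing this to greater histamine responsiveness or to NKCC1. The one check I would run is the same paired injections with histamine-free iontophoresis, using identical timing, so that those perfusion maps can be subtracted before calculating area. I am confident the present design cannot separate addition from enhancement, though unsure how much the injection itself contributes.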